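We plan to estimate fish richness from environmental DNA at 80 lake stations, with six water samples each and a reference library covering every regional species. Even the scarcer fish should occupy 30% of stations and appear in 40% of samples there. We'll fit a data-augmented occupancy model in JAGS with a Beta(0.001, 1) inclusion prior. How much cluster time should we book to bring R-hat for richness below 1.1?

Gaps in the reference library are the usual worry with DNA surveys, but yours covers the region. What bears on the booking is that you are asking a sampler to explore unseen members of a list that is all but complete.

A sampler that changes one quantity at a time can stall when a move requires many others to line up first. In this model, an undetected species can switch its inclusion indicator only while it occupies no sampled site, which is rare for an included species when sites are many and occupancy is high. That may be why thorough surveys mix badly, though the explanation is untested.

Your chance of missing a scarcer fish is [1 − 0.3(1 − 0.6^6)]^80, effectively zero. Chains could therefore sit at different totals, and you could spend the whole allocation waiting for agreement.

With this prior in JAGS, the worst R-hat for richness, above 1.5 and sometimes infinite, comes when almost nothing was missed. It can persist through 200,000 iterations. Sparse surveys tend to escape it, at the price of wide, often inflated estimates, so keep your stations. Time a pilot fit and book a fixed run length from that. Average the miss probability over the pilot's community distributions to confirm completeness. Then start chains with different numbers of indicators switched on, judge the hyperparameters separately, and inspect each richness trace. If the chains stay stuck, report that beside the estimate.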